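Immunologists blot for gasdermin D to learn whether cells have activated this membrane-puncturing protein. Two of its fragments can land almost together, and only one matches the known active form. Even a second antibody can recognise both, so reassuring agreement accompanies an inflated measurement.

Brain researchers meet something similar with amyloid precursor protein. Its secreted and full-length versions are close in size and share an antibody target, so a band labelled "secreted" may contain both. In each case, the right signal in the right place includes something unwanted.

Consider a question from drug delivery.

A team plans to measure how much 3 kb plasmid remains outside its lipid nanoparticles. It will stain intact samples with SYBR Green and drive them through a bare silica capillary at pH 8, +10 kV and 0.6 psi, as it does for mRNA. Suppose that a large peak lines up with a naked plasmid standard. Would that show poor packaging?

Once again, identity rests on one position and a label common to related forms, and whatever shares both is added to the total. The dye is the counterpart of the antibody, because it also lights up intact particles. Assigning their glow to free DNA would exaggerate the unpackaged amount, and a good formulation might be discarded. The standard shows where plasmid runs, but cannot show what else runs there.

The team could not conclude that packaging was poor. Although this method separates free mRNA, it carries free plasmid along with the particles. For DNA, coat the capillary to suppress electroosmosis, the bulk flow of liquid driven by the field, and reverse the voltage to −10 kV with 0.6 psi forward pressure. Free DNA then arrives well ahead. Check that added plasmid enlarges this early peak, and that breaking the particles with propanol moves signal into it.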